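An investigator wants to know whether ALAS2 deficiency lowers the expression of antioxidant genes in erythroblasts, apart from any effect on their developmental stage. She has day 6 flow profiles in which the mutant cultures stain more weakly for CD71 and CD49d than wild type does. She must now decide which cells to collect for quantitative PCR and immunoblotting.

Sorting both genotypes through identical gates is customary, but here it may pair different stages. Heme-deficient, iron-loaded cells can show low CD71 and CD49d while still immature.

Instead, stage blinded cytospins by nuclear condensation and cell size, and check whether 1 mM 5-aminolevulinic acid corrects any lag. Then harvest unsorted wild type earlier, perhaps on day 4.5, confirming that it looks no more mature than the day 6 mutant. An expression deficit that persists against this control is unlikely to reflect delay alone. Make this comparison separately for RNA and protein.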